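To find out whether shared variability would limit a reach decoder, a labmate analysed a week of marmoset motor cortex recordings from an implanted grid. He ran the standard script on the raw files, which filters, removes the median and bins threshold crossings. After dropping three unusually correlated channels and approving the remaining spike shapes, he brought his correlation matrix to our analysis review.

The essential addition is to whiten the voltages before detection, using a covariance from which spikes have been excluded. Background common to groups of electrodes outlasts median removal and can add identical false events to their counts. Healthy spike shapes offer no protection, and dropping three channels cannot cure something spread over the grid.

He can start from his filtered, median-subtracted matrix X, with channel covariance C. A provisional W = (C + εI)^(−1/2), with just enough ε to keep the inverse stable, reveals spikes and artifacts as excursions beyond 3σ in WX. The remaining stretches of X supply the final C and W, which he applies to every sample. He should then extract negative peaks, trying 6σ of the whitened background first, removing those over 20σ and keeping the deeper of any two within 0.2 ms.

How much this helps is not well established. Before drawing conclusions about decoding, he should plot correlations and ±0.5 ms coincidences by electrode separation for both pipelines. Excess coincidences should mostly disappear. Any loss of spikes requires a rate-matched comparison, because that loss alone reduces correlations.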